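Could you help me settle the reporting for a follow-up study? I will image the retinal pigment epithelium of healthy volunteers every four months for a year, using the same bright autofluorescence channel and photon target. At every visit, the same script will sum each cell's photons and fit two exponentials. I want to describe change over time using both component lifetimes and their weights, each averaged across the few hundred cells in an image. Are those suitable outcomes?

Yes, they are. Fitted components become unreliable in this tissue when you interpret one cell at a time, and mean lifetimes shift if you alternate between per-cell and pixel fitting. Labs' findings on this vary, so either use would call for a check on your own recordings. Your method stays constant, though, and your outcomes are image averages, which repeat well. No conclusion depends on an individual cell. Run the script as planned, average each component lifetime and weight per image, and report each volunteer's change from baseline.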